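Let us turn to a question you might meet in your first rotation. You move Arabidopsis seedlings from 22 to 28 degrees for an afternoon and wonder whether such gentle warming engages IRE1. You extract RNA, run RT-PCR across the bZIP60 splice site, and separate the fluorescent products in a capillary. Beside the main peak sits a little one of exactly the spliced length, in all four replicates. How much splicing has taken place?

Entirely unspliced bZIP60 template can yield a product of the spliced length during PCR. The double hairpin is the probable cause, though that mechanism is unconfirmed. So correct size and four agreeing replicates prove little, and a blank no-RT tube offers no reassurance, since it has nothing to amplify. After strong induction you would hardly notice the error. Here, it could be your whole peak.

Genomic DNA is never spliced, so let it tell you what zero looks like. Amplify several replicates beside your cDNA, with similar unspliced input and identical primers, enzyme and cycling. Call a sample positive only if it exceeds their mean by three standard deviations.

Next, dilute your template. If both peaks respond linearly, calculate the spliced fraction f for the sample and b for genomic DNA, and report 100 × (f − b) / (1 − b). If the large peak saturates, your denominator is too small. Calibrate with in vitro transcribed spliced RNA instead, and report copies per microgram after subtracting the genomic background.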